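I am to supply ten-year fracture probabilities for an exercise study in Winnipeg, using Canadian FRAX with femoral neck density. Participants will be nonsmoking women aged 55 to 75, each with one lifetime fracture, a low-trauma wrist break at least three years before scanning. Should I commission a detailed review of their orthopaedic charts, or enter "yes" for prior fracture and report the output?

A single "yes" can cover very different people, and an average over unlike things understates whichever one stands out. In the illusion of owning an extra rubber hand, averaging ownership ratings with touch ratings can bury a change in ownership alone.

For that to hurt me, my sample must contain people whose extra risk gets averaged away. In this calculator, they are those with old clinical vertebral or multiple fractures. Either history calls for multiplying major osteoporotic fracture probability by 1.3, and two or more fractures also call for 1.7 on hip probability. A lone hip fracture needs nothing.

But one wrist fracture each means that neither group is present, and a chart review has nothing to sort. I'll enter "yes" with the bone density and report both probabilities as they come.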